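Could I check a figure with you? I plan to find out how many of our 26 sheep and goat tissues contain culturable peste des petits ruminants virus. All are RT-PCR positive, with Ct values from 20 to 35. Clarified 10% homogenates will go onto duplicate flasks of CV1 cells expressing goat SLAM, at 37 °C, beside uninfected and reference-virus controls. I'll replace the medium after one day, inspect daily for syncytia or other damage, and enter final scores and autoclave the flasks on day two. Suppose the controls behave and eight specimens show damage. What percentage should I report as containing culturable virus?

Eight out of 26 is 31%, but I need to ask whether two days is long enough to call the other 18 negative. Goat SLAM makes entry efficient, so a tissue rich in viable virus can produce syncytia within a day or two. However, Ct values from 20 to 35 span roughly a 30,000-fold range of RNA. Some weak specimens may contain nothing infectious, while others may seed only a few cells. With a replication cycle taking roughly a day, those could need several more days to show. The reference virus doesn't reassure me, since a laboratory stock will probably appear sooner.

I also wonder about counting any damage, because tissue homogenates can be toxic early on, and uninfected controls wouldn't reveal that. Typical spreading syncytia would be persuasive, but rounding or detachment alone needs confirmation.

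I wouldn't report 31% as the proportion containing culturable virus. It is probably an underestimate, and autoclaving on day two makes the true figure unrecoverable. I could only say that 8 of 26 showed cytopathic changes by day two. I would instead watch the flasks for about a week, blind-passage negatives before final scoring, and confirm positives by antigen staining or rising viral RNA.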